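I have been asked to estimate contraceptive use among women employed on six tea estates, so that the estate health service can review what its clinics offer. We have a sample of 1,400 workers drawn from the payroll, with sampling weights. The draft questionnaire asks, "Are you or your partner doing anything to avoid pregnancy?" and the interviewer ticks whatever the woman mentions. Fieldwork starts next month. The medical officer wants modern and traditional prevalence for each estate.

The draft will only tell me what women think to mention. I could easily believe that it misses withdrawal, but it can also miss substantial modern use. In some settings, reported implant and injectable use roughly doubles once those methods are named. Perhaps an old implant does not feel like "doing anything", although that explanation is untested.

So my main change is to follow the open question by describing and asking about every method not volunteered, including long-acting ones. Every worker gets these prompts, even if she has said no or already named something. I will specify the past month throughout and store spontaneous and prompted answers separately.

Before fieldwork, I will define withdrawal and periodic abstinence as traditional and the rest as modern. I will then calculate, before and after prompting, the weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither.

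The modern gain is ΔM + ΔC. My primary rule counts each woman under her most effective method, which makes the traditional gain ΔT, and I expect the modern gain to be larger. I will also count any use, which makes the traditional gain ΔT + ΔC. Modern gains can rival even that. I will label these as percentage points, since proportional gains under any-use coding tend to favor traditional methods, which start lower.

The fall in nonuse must equal ΔM + ΔC + ΔT. A table of each woman's category before and after will separate newly identified users from those adding a method.

Other groups' findings are mixed, so this may not hold on our estates. I will pilot the prompts and examine each method by estate. If implants or injectables jump, I will compare interviewers and ask for insertion or injection dates, because prompted answers may include overreporting.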